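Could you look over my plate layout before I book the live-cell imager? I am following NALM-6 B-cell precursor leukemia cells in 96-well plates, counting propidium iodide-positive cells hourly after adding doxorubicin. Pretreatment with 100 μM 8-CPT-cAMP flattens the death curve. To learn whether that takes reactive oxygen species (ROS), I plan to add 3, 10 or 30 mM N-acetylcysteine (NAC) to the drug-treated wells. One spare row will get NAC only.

Replace the NAC series with 100 μM ascorbate. In this type of leukemia, NAC plus 8-CPT-cAMP causes apoptosis with no DNA damage at all. Expect something like a third of the cells to die within a day at 10 mM, and most at 30 mM. Your imager would draw a convincing dose-dependent "reversal" while the spare row looked fine. Even 3 mM is not known to be safe.

1. Fill half the plate with vehicle, agonist, ascorbate and agonist plus ascorbate. Duplicate these in the other half, which will receive doxorubicin.
2. Add ascorbate first, agonist an hour later, and doxorubicin 45 minutes after that.
3. Examine the combination without doxorubicin before anything else. If its death curve climbs clearly above the single agents, switch scavengers. Baseline correction will not fix it.
4. At 24 hours, calculate drug-specific killing as 1 − (viable fraction with doxorubicin / matching viable fraction without it).
5. Verify in parallel wells that ascorbate suppresses ROS under your treatment.

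If ascorbate lowers ROS and shrinks the agonist's reduction in killing, dependence is supported, pending a second compatible scavenger.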